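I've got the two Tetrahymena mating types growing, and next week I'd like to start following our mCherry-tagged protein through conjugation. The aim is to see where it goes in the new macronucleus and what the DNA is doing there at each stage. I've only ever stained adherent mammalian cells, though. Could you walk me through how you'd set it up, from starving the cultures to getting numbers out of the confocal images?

I'd run a fixed time course, staining in suspension.

1. Wash log-phase cultures into 10 mM Tris, pH 7.5. Starve separately at 200,000 cells/mL for 18 hours at 30°C.
2. Mix equally in a shallow layer. Shaking prevents pairing. Look for 80% pairing by 3 hours. Include an untagged mating for autofluorescence.
3. Sample every two hours from 6 to 16. New macronuclei appear around 7 to 8 hours.
4. Pellet (600 g, 2 minutes), fix in 2% paraformaldehyde for 15 minutes, wash and permeabilize. Immunostain for double-stranded DNA (include a DNase control) and Pdd1p, stain with 1 µg/mL DAPI, and mount on polylysine coverslips. Pdd1p marks heterochromatin bodies (12 to 14 hours), which are probably DNA-rich but stain poorly with DAPI. The cause is unknown, so other dyes may mislead too.
5. Collect 63x stacks at 0.3 µm steps with constant settings.
6. In Fiji, fill holes in nuclear masks, then measure volume, background-subtracted DAPI, anti-DNA and mCherry, and foci in 30 new macronuclei per morphological stage, across three matings. Report both DNA signals in bodies relative to nucleoplasm, and use FISH to check for germline-limited DNA there.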